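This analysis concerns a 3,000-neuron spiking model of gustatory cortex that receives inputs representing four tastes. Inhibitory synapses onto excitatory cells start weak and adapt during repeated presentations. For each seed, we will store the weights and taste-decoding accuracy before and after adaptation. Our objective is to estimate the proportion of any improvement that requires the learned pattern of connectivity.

Our primary comparator will be a never-trained network, drawn from the initial weight distribution, with inhibition rescaled to the final excitation/inhibition balance. We will confirm comparable dynamics, refit all readouts with weights frozen, and report (trained − matched) / (trained − initial) for held-out accuracy, with intervals across seeds. A value near zero will indicate that balance suffices, subject to retesting on harder taste mixtures. Shuffled networks will be secondary, because shuffling can deprive strongly driven neurons of inhibition and impair decoding even when the gain requires no learned connectivity.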